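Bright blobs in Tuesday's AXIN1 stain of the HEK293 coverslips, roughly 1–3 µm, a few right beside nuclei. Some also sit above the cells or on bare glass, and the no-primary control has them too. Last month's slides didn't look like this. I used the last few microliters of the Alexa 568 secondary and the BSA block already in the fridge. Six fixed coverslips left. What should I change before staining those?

Your best bet is aggregated secondary antibody. Blobs on bare glass and in the no-primary control aren't AXIN1, and the last few microliters of a tube are where aggregates collect. Old BSA with precipitate or microbial growth is the next suspect, so change both.

- Use a fresh or borrowed secondary. Spin it at 15,000 g or more for 10 minutes at 4 °C, pipette from the top, and dilute about 1:500 to 1:1,000.
- Make fresh 3% BSA in PBS, pass it through a 0.22 µm filter, and use it for both antibodies too.
- Wash three times for 5 minutes in fresh PBS with 0.1% Tween-20, and incubate in a humid chamber, since dried antibody also leaves bright deposits.

Test on one coverslip first. Look at it unstained in PBS in the 568 channel, then run it as a no-primary control with the new reagents, using Tuesday's exposure. If it's clean, stain the other five.

Blobs present before staining point to the fixative or storage buffer, so try a far-red secondary if that channel is clean, or fix new cells. If they appear only afterward, replace the mounting medium and remaining buffers.

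Check Tuesday's DAPI channel too, if you have one. Tiny DAPI-positive rods or budding shapes in the blobs suggest contamination.

If the control is clean but about one large perinuclear body per cell remains, it may be AXIN1 trapped by HEK293's adenoviral E1B-55k protein. Not every lab sees these, and position alone won't identify them, so co-stain for E1B-55k before counting them as destruction complexes.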